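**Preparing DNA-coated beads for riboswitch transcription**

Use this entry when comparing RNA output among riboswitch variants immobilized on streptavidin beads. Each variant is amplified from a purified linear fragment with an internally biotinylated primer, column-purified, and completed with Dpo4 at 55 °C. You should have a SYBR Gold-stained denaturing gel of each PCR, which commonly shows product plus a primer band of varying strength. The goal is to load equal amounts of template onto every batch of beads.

Equal loading requires that the biotinylated DNA be full-length template. Exonuclease I clears spare primers, but adding it to the fill-in mixture can leave biotinylated primer dimers, which inflate DNA readings and occupy bead sites.

1. **Sort the samples using the gel.** Only those with undetectable primers may be digested directly at step 4. Treat unchecked samples as containing primers, because the post-PCR column does not reliably remove them.
2. **Column-purify all the others straight from 55 °C.** This is the decisive step. At 37 °C, primers can anneal through short matches, and Dpo4 can convert them into duplexes that the single-strand-specific exonuclease cannot attack. Removing polymerase and dNTPs prevents this competition. A quick heat treatment is no substitute, since Dpo4 is thermostable.
3. **Adjust each eluate to 1X ThermoPol buffer.** The nuclease needs magnesium.
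4. **Save a gel sample, then digest.** Use 0.5 µl of Thermolabile Exonuclease I per 100 µl of cooled DNA at 37 °C for 4 minutes to degrade the primers.
5. **Inactivate at 80 °C for 1 minute.** Park the tubes on ice while the block heats, so they do not warm slowly with active nuclease.
6. **Run a final column.** Wash twice to clear enzyme and digestion products, and elute with 10 mM Tris-HCl, pH 8.0.
7. **Examine saved and finished samples on native and denaturing gels.** A fading primer band is insufficient, because extension also consumes primers. A new band between primer and template suggests dimers. Gel-purify or repeat with step 2, as further digestion is unlikely to remove them.
8. **Quantify the clean templates and load equal molar amounts.** The readings now reflect DNA that can be transcribed.

Always keep step 7, since this precaution rests on qualitative observations from a single laboratory and no safe primer level is known. Variants amplified from plasmids still need gel extraction because the plasmid survives digestion.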